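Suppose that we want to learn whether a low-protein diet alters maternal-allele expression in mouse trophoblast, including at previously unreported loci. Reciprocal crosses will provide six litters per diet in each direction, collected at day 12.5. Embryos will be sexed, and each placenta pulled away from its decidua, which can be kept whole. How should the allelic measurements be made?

The object of interest must be separated from something intimately attached to it. Such separations leave remnants, and an assay of the whole sample counts these as contents. When phage uptake is measured by lysing mammalian cells, for example, particles still stuck outside are scored as having entered.

Here the remnants are maternal cells bordering invasive trophoblast, and they raise the maternal share in either cross. If they supply 60% of a biallelic gene's transcripts, it reads 80% maternal. A diet that merely changed their abundance could appear to change imprinting.

The saved decidua offers only a partial correction. It can balance ratios across the genome while missing border genes, probably because the cells that travel with the placenta make up so little of the reference. Even a strong reciprocal bias, with no enrichment in decidua or blood, leaves the source open.

Use corrected bulk sequencing, therefore, to nominate candidates. Locate the transcripts of novel maternal ones by in situ hybridization, and disregard the bulk ratio wherever bordering maternal cells express them. Make the dietary comparison for these candidates in allele-resolved trophoblast cells of verified fetal genotype, isolated from both diet groups.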